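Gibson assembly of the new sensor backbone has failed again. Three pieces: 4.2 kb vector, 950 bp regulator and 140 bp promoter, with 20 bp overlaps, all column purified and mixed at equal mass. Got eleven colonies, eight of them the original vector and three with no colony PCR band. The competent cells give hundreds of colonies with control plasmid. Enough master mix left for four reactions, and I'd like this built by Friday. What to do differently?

My best bet is that the 140 bp promoter is the weak link, with vector carryover supplying most of your colonies. The exonuclease can chew through such a short piece, and equal mass gives about a 30-fold molar excess over vector. I'd turn this into a two-piece assembly.

1. Fuse the promoter and regulator by overlap extension PCR, assuming they're adjacent. Run 10 to 15 cycles with equimolar fragments and no primers, then add the outer primers for 20 more. Gel purify the roughly 1.1 kb product. Your existing primers should work.

2. Check all overlaps against the intended map today. Look for wrong orientation, repeats, hairpins or melting temperatures below about 50°C. Order replacements with 30 to 40 bp overlaps now if any look doubtful.

3. Remove the parent vector. If you amplify it, use about 1 ng of template, treat with DpnI for an hour and gel purify. If you cut it, use two enzymes, digest longer and gel purify.

4. Mix 75 ng of vector with 40 to 60 ng of fused insert, about 1:2 to 1:3 molar. Incubate at 50°C for an hour, transform 2 µl and plate everything. Spend a second reaction on vector alone. Similar counts on both plates suggest background, while two empty plates point to the assembly or cells.

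5. Calculate your cells' efficiency. Hundreds of colonies from 10 pg is fine, but from 1 ng it is too low if you plated most of it. Borrow or buy cells rated at least 10^8 per µg if needed.

6. Screen with primers flanking the insert, including the parent as a control, then sequence two positives.

That leaves two reactions. If the fusion fails, use one for three pieces with 75 ng vector, 35 ng regulator and 12 ng promoter. Transform by Wednesday to have minipreps on Friday.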